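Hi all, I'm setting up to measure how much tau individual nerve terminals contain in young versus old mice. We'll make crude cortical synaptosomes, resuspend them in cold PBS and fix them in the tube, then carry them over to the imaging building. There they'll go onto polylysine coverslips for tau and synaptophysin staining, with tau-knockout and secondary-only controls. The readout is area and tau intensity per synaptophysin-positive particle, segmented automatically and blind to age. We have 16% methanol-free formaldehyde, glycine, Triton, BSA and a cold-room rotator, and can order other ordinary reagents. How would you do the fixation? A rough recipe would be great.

The readout assumes that each synaptophysin-positive particle is one terminal. Which steps could break that assumption?

Cold PBS maintains pH and osmolarity, but its salt also screens the surface charges that help keep synaptosomes apart, encouraging clumping. Formaldehyde preserves their contents, but can also crosslink touching particles permanently. Pelleting to wash out fixative presses them together again, and a rotator prevents settling without preventing collisions.

Would the analysis notice? Terminals are close to the optical resolution limit, so a small clump could be segmented as one larger terminal containing more tau. Knockout and secondary-only controls address staining specificity, and blinding addresses observer bias, but none reveals merging. If myelin or debris differs with age, unequal clumping could even create an apparent age effect.

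Polylysine offers a way out, because it can immobilise separate particles before they meet fixative. It captures free mitochondria and myelin too, but the synaptophysin criterion largely excludes those. Does the journey require a tube? A sealed plate of submerged coverslips travels just as well. Triton could extract soluble tau, but comes after crosslinking, while glycine consumes formaldehyde and so belongs afterwards too.

I would therefore attach first and fix on the coverslips in your own building. Gently resuspend the pellet in cold 0.32 M sucrose with 5 mM HEPES, pH 7.4, at roughly 10 µg protein per ml. Put 0.5 ml over each polylysine coverslip in a 24-well plate and spin at about 1,500 g for 20 minutes at 4°C, or allow an hour to settle in the cold.

Without letting the glass dry, replace the liquid with 4% formaldehyde, made by diluting your stock fourfold to give final 1× PBS, for 15 minutes at room temperature. Quench with 100 mM glycine in PBS for ten minutes, wash three times, and carry the coverslips over under PBS. There, permeabilise with 0.1% Triton for five minutes, block in 3% BSA for 30 minutes, and stain.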